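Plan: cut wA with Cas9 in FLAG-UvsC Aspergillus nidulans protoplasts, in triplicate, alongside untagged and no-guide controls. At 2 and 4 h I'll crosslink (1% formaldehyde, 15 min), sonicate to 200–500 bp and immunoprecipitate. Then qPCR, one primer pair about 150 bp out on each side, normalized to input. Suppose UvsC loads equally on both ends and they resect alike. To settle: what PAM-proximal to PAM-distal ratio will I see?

Let's imagine we get a convincing twofold difference between the sides, with clean untagged and no-guide controls, and it turns out to be false. Which step could have done that? Both controls sit near background, so they say little about how accurately we measure a real signal. That points us to the qPCR, where each side has its own primer pair.

Suppose one pair amplifies less well. We compare each immunoprecipitate with input using that same pair, so any fixed difference in detection cancels. What survives is the efficiency error compounded over the cycles separating the two samples. If that gap is five cycles and the pairs multiply by 2.0 and 1.9 per cycle, assuming perfect doubling gives a bias of roughly 1.3-fold. To fake twofold, we would need one pair down near 1.75, which a dilution series would readily expose. With ordinary validated primers, that failure is unlikely.

We might also suspect the template. Resection removes one strand at 150 bp, and single-stranded DNA may shear and recover differently from duplex. But we have assumed that the ends resect alike, and our amplicons are equally far out, so this changes percent input on both sides together. Likewise, Cas9 can linger on a cut and release its ends unevenly, but that would matter mainly by altering resection or loading, which we have taken to be equal.

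So we should see a PAM-proximal to PAM-distal ratio of about 1 at both 2 and 4 h, provided the signal is clearly above the controls. Absolute enrichment may change between the times without moving that ratio. We should calculate percent input with each pair's measured efficiency, and treat departures of roughly 20 to 30% as ordinary measurement error.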